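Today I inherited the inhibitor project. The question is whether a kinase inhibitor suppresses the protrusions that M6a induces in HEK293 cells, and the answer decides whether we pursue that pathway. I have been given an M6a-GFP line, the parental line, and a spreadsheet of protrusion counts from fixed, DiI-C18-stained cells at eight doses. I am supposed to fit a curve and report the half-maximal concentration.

My curve needs a trustworthy top plateau, and that is where these counts are most doubtful. DiI can miss much of a thin M6a tubule. The untreated cells should have the most tubules and therefore the most to lose, which could flatten the response. If the missed fraction changes with dose, the midpoint could move too. I cannot apply a correction factor, since the undercount has only been described qualitatively.

I will first retrace some cells in GFP and see how counts and matched lengths compare with DiI. For the real curve, I will trace GFP directly. That makes the parental line unsuitable, so I need cells with GFP on a surface membrane protein that makes no tubules. NBD-C6-sphingomyelin would reach tips better than DiI, but it would mean rebuilding both lines in red.

Could the fixative be removing protrusions as well? I will compare GFP counts and lengths before and after fixing both lines, with and without inhibitor. If either goes down, I will image the dose series live. Then I can count protrusions over 5 µm and fit.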